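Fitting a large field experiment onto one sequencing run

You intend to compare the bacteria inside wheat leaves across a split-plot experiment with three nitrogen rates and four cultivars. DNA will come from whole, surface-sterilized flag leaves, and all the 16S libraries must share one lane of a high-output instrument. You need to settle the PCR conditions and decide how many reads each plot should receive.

Leaf libraries are amplified from mixed DNA, in which chloroplast and mitochondrial rRNA genes compete with bacterial ones for the primers. Simply dividing the lane among plots can therefore badly overstate usable depth.

Sequence about three extracts and a blank with the chloroplast-discriminating V5–V7 pair 799F/1193R, cutting the bacterial band from a gel. If little wheat sequence remains, keep that protocol.

Otherwise, add a blocking oligo to the first PCR. In wheat leaves, one against mitochondria is enough, and a mid-amplicon site works best. It needs a perfect host match, a poor bacterial match and a 3′ C3 spacer to prevent extension. If a five- to tenfold excess over primer proves a suitable starting level, refine it along with the annealing temperature.

The benefit varies among laboratories, so measure yours against unblocked libraries of the same extracts. Should blocking consistently remove taxa at matched bacterial depth, redesign the oligo. Then divide the bacterial depth at which rarefaction curves level off by your lowest bacterial fraction, and allot every library at least that many reads.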